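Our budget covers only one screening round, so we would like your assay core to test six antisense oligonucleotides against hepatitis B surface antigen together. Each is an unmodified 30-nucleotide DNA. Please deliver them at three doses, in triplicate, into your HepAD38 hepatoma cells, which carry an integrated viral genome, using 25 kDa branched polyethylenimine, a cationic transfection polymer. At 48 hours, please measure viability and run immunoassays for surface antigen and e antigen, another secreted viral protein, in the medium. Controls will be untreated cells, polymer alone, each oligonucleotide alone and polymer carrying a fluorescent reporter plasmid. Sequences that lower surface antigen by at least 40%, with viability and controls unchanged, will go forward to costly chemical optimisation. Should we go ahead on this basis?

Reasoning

Unmodified DNA is vulnerable to nucleases, so a good sequence might look inactive by 48 hours. Polyethylenimine protects bound DNA, however, and ordinary DNA can recruit RNase H, so three doses give us a reasonable chance of seeing activity. The polymer can also kill cells and thereby lower antigen output, but the viability measurement should catch toxicity large enough to explain a 40% fall.

A harder question is whether the delivered particles could lower surface antigen regardless of sequence. Polymer bound to short DNA differs from free polymer in charge, size and uptake, while naked oligonucleotide barely enters cells. A plasmid is long and double-stranded, so it packs differently and presents a different cargo. None of our controls therefore puts short single-stranded DNA inside cells in the same kind of particle. Such material could disturb membrane trafficking, bind proteins or trigger innate responses, reducing surface antigen release from living cells. All the controls could then stay flat while an irrelevant sequence passes.

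We might hope that e antigen would settle this, but it is secreted as a soluble protein, whereas surface antigen leaves as lipoprotein particles, so a nonspecific effect could hit only the latter. Conversely, the longer viral RNA encoding e antigen contains the surface antigen region, so true antisense activity could lower both. Neither pattern proves specificity. Comparing the six candidates helps only partly, since similar falls could mean six good sequences or one shared artefact.

We should go ahead only after adding scrambled 30-nucleotide controls to this same round, matched to the candidates in base composition, lacking viral complementarity, and complexed at the same polymer ratio and three doses. A candidate should advance only if it lowers surface antigen by at least 40% against its matched scrambled complex, with viability preserved. The artefact is plausible rather than certain, but we are confident that the present controls cannot exclude it before the optimisation money is spent.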